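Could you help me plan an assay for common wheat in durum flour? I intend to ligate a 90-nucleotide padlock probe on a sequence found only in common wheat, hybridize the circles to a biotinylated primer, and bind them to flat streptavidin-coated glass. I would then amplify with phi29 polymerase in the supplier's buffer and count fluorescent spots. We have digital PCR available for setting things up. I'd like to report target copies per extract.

The most useful change is to put 15% PEG 4000 in the amplification mix. Without it, products on flat streptavidin can flatten into faint patches with multiple peaks, so a wheat-derived circle might score as zero, one or several. With it, you can approach one bright, round spot per captured circle. That efficiency is established for 68-nucleotide circles with one slide and enzyme pairing, so treat spreading as a risk on your glass and check the benefit there.

1. Prepare about 100 fM of primed circles for duplicate wells with and without PEG. Add a well with no circles.
2. Bind them for two hours at 37 °C from 40 µl of 5 mM Tris (pH 7.5), 0.5 mM EDTA, 0.05% Tween 20 and 1 M NaCl. Around half can stay unbound, so save the liquid. Avoid drying, which recovers far fewer.
3. Amplify for two hours at 37 °C in 40 µl of phi29 buffer with 0.25 mM dNTPs, 8 units of polymerase and either 15% or 0% PEG 4000. Leave out compaction oligonucleotides, as they shrink products but can give far fewer spots than PEG.
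4. Stain, image and analyze all wells identically, and look at the raw pictures yourself. If PEG helps, try 10% to 20%. If both conditions look poor, check the ligation, capture, enzyme and coating.
5. Run a dilution series within roughly 1 fM to 10 pM, watching for merged spots at the high end.
6. Measure input and unbound circles by digital PCR across the ligation junction. Divide total spots by their difference to get detection efficiency. A straight dilution curve can't replace this, because it may hide a fixed missed fraction.
7. Calibrate ligation separately with known amounts of common wheat target.

Start with PEG beside its control, and report copies per extract only once you have corrected for ligation, capture and detection.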